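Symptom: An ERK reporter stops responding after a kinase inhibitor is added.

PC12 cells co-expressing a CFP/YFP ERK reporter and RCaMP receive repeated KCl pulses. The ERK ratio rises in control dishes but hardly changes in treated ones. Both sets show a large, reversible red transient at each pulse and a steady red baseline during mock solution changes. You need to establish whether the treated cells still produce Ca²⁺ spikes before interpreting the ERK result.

Most people would first count the RCaMP transients in the same cells, and that is the right step here.

1. Correct the red intensity for background and scale it to its resting value.
2. Align the trace with the solution changes.
3. Accept each rise that accompanies KCl, exceeds the mock response, and falls again on washout.
4. Compare the proportion of successful pulses between treated and control dishes.

This procedure can mislead when treatment makes the red transients disappear, since RCaMP binds Ca²⁺ too weakly to reveal small rises reliably. Such cases need YC-Nano50 alongside RCaMP in separate dishes without the ERK reporter. In the present case, the transients are large in both conditions, so those extra dishes are unnecessary.

Record that the ERK response is suppressed while Ca²⁺ spikes continue. Complete loss of spiking therefore cannot explain the symptom. The count alone does not show that spike amplitude is preserved, or that the inhibitor acts only on its intended kinase, so leave both claims out of the conclusion.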